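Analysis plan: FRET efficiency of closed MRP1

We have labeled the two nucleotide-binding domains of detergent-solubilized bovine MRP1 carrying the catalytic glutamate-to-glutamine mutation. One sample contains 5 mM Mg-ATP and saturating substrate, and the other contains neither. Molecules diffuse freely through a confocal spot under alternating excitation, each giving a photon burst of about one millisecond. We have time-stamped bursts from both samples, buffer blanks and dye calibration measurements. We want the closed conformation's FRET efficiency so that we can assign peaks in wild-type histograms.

Use the ATP-bound mutant as the closed reference, and take the center of its high-FRET peak.

This mutant can mislead when an analysis needs individual molecules to remain closed for minutes. Blocking hydrolysis still allows closure to reverse, and mutant MRP1 reopens after roughly half a minute, much like wild type. Such an analysis would require measuring closed occupancy and dwell time for both the mutant and vanadate-trapped wild type. Here, each observation lasts a millisecond. The chance of opening during a burst is 1 − exp(−t/τ), or about one in thirty thousand for t = 0.001 seconds and τ = 30 seconds. We need only enough closed molecules to define a peak.

1. Estimate background from the blanks, and apply the same burst search and photon threshold to both samples.

2. Use the alternating-excitation stoichiometry to retain bursts containing a working donor and acceptor.

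3. Subtract background, donor leakage and direct acceptor excitation. Calculate E = F_A/(F_A + γF_D), where F_A and F_D are the corrected acceptor and donor counts, and γ accounts for differences in detection efficiency and quantum yield.

4. Compare early and late portions of the ATP recording, and pool the bursts collected after the high-FRET fraction has leveled off.

5. Locate the open population in the ligand-free sample. Fit the ATP histogram with separate open and closed components, since some molecules will be between closures or inactive. Confirm that the high-FRET peak is well populated and resolved.

6. Report that peak's center with a confidence interval obtained by resampling bursts, along with the fraction of bursts it contains.

7. Use this value to assign the closed peak in wild type measured with the same labeling sites, dyes and corrections.

No additional trap or lifetime measurement is needed for this assignment.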